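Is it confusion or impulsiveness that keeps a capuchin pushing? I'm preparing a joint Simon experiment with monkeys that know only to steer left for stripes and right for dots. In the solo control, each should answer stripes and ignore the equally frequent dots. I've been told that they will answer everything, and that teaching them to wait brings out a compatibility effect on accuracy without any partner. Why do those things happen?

Whether they misunderstand the rule or cannot inhibit the push is unsettled. The behaviour itself is clear: capuchins with only two-choice training respond on almost all solo trials. Stripes are then always right and dots always wrong, so compatible and incompatible accuracy both sit at 50%.

After go/no-go training, they show a compatibility effect alone. It may arise from the joystick movement itself, or be created during retraining by carried-over left-right associations or extra pushing in one direction. It therefore doesn't prove that a joint effect was nonsocial.

You can proceed without knowing the cause. Not all labs get the same results, so count responses to stripes and dots separately and look at absolute accuracy. Expect both response rates near 100%.

In that case, train with central patterns, giving a pellet for correct pushes and correct waits and a 5 s timeout for errors. Stretch the response window from 1 s to 5 s, advancing after two consecutive 40-trial blocks at 80% or better. Retest with lateral patterns, with waiting both rewarded and unrewarded, and use that control once dots draw clearly fewer pushes than stripes.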